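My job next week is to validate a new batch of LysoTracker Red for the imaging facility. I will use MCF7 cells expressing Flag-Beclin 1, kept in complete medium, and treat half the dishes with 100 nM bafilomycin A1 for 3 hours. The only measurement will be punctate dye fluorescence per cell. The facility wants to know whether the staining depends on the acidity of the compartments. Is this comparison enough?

These cells and this dose ring a bell. Bafilomycin induces Beclin 1 S90 phosphorylation in fed MCF7 cells carrying the Flag construct. If I were judging starvation signaling from that site, I would need to compare fed and starved samples without the drug.

But all I am measuring is dye retention. LysoTracker collects in acidic compartments, and bafilomycin removes their acidity by inhibiting the proton pump. That holds whatever happens to Beclin 1, so the ordinary control answers the question.

I will treat matched dishes with bafilomycin or an equal volume of DMSO, and add the dye for the last 30 minutes while keeping the drug present. An unstained dish will give me the background. I will image live cells with identical settings, subtract the background, and compare punctate intensity per cell across replicate dishes.

I have no use here for starved dishes, a phospho-blot or an antioxidant. If the puncta are bright with DMSO and largely disappear with bafilomycin, I will sign off the staining as dependent on acidity.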